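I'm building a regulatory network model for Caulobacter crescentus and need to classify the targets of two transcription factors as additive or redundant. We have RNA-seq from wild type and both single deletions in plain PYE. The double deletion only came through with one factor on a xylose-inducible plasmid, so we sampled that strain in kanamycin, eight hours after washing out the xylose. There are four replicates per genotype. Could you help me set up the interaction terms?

A strain that needed a plasmid during construction may live perfectly well without it, since biased recombination or slightly slower growth can hide a viable deletion. Settle this before fitting, because your interaction terms would absorb leaky expression, kanamycin effects and plasmid burden.

Freeze the strain, then passage independent cultures in PYE without kanamycin or xylose, diluting 1:1,000 daily. Plate at each passage and keep the earliest kanamycin-sensitive colonies. Confirm both deletions and plasmid loss by PCR, including primers within the supplied gene.

Sequence the parent, the plasmid carrier and the cured clones. If another gene is mutated, express its intact version in the cured strain, where poorer growth would suggest suppression. Also disrupt it alone in the parent and check your target transcripts.

Repeat the RNA-seq with all four plasmid-free genotypes in plain PYE, recording growth. On log expression, the interaction is double − single A − single B + wild type.

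If the plasmid persists although a control loses it, or cured cells are very sick or suppressor-dependent, measure residual protein and model the samples as depleted.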